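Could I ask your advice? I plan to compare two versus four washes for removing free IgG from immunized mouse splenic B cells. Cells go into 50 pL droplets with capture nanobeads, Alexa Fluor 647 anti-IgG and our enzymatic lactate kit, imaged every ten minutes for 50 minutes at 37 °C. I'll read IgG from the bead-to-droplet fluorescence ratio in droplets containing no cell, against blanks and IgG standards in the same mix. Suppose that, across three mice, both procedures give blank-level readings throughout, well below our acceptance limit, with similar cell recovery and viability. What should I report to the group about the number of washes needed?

Your conclusion depends on whether a blank reading in a cell-free droplet really means little free IgG, so I would first consider how it could be falsely low. Bead sandwich assays lose signal at very high antibody concentrations, when excess IgG saturates the beads and ties up the detection reagent in solution. That would take substantial carryover, however. Splenic cells bring little plasma with them, and each wash dilutes the remainder many times over. Two further washes should also have brought any such excess down into the responsive range, yet you see blanks with both procedures.

The lactate chemistry is the unusual ingredient. Its enzymes or reaction products might affect the dye or binding, and a fluorescent product could add background. But your IgG standards are in that same mix, so provided they remain distinguishable from blanks at your acceptance limit over the time course, the assay can see the contamination you care about. Lactate will accumulate mainly in occupied droplets, which are not the ones you are scoring here.

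Antibody-secreting cells also keep releasing IgG between the last wash and encapsulation, which no number of earlier washes prevents. That IgG would be distributed into the empty droplets, though, so your measurement already includes it. Evidently it is negligible with your present handling. IgG bound to cell surfaces would escape this readout, but that is a different question from removing free antibody.

Finally, three mice cannot establish that the procedures leave exactly equal traces of IgG. You don't need them to, because both pass comfortably in every animal, and similar recovery and viability give no other reason to prefer the longer procedure.

I would report that two washes are sufficient to keep free IgG below your acceptance limit under these preparation and loading conditions, and that four gave no detectable benefit. Include the detection limit with the readings, and adopt two washes. On the results you describe, I would be confident in that recommendation without further experiments.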